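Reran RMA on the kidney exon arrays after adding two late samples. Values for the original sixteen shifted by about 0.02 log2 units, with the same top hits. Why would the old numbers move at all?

Nothing is wrong. RMA processes all the arrays together, so adding samples changes everyone's values slightly. This happens in two steps:

1. Quantile normalization gives every array the same intensity distribution, calculated by averaging across the whole set. That target now comes from eighteen arrays instead of sixteen.

2. Median polish estimates each probe's effect across all arrays when it summarizes a probeset. The new samples nudge those estimates, and the expression values move with them.

A shift of 0.02 log2 units is about 1.4 percent, well below ordinary biological variation, and unchanged top hits are what you'd expect. A few borderline results may cross your significance threshold in either direction.

Use the eighteen-array run for everything, at both exon and gene level, and avoid mixing values from the two runs. Since the late samples were probably processed separately, glance at PCA and RLE plots, because stable old values don't show that the new arrays are free of batch effects. If they stand apart, add batch to the model, bearing in mind that this works best when the pair includes both conditions.

If more samples will trickle in and you need fixed numbers, Affymetrix Power Tools can save and reuse the normalization target and probe effects. Otherwise, just rerun RMA once the set is complete.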